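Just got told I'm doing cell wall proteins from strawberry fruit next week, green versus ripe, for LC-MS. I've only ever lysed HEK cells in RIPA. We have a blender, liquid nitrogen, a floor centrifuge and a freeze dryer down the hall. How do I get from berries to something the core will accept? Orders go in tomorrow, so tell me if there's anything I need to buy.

I'd isolate washed walls, extract them with salt, and give the core desalted protein to digest. Skip RIPA, which mostly yields intracellular proteins. Allow three days, and practice on both stages, since pectin is most troublesome in ripe fruit and phenolics in green.

1. Collect four biological replicates per stage, about 20 g each. Remove the achenes, freeze the flesh in liquid nitrogen and grind it.
2. Blend in 100 mL of cold 50 mM sodium acetate, pH 4.6, with 0.4 M sucrose, protease inhibitors and 2 g PVPP to bind phenolics. Stay at 4 °C throughout.
3. Spin at 1,000 g for 15 minutes. Wash the pellet with 0.6 M, then 1 M sucrose in 5 mM acetate.
4. Rinse on 25 µm nylon mesh with 1 to 2 L of 5 mM acetate, then freeze-dry and regrind.
5. Extract twice with 0.2 M CaCl2, then twice with 2 M LiCl, both in acetate with inhibitors. Use roughly 25 mL per dry gram for 30 to 60 minutes, spinning at 15,000 g each time.
6. Pool, concentrate on 10 kDa filters and desalt into dilute acetate. Bicarbonate or phosphate would precipitate the calcium.
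7. Measure protein after desalting, check a gel, and submit about 20 to 50 µg.

If a practice extract turns dark brown, oxidized phenolics may be binding your proteins, which desalting won't undo. For the real samples, add the reducing agents TCEP (10 mM) and DTT (20 mM) to the buffer just before blending, and readjust to pH 4.6. DTT alone is weak in acid. This may not carry over to strawberry, so check that it lightens a small batch.

Order sodium acetate, acetic acid, sucrose, insoluble PVPP, TCEP, DTT, CaCl2, LiCl, EDTA-free plant protease inhibitors, mesh, centrifugal filters, PD-10 columns and Bradford reagent, plus a mortar if you lack one. Add Tris-buffered phenol, ammonium acetate and methanol. If pectin clogs the filters, phenol extraction in a fume hood followed by precipitation with five volumes of 0.1 M ammonium acetate in methanol is your fallback.

Ask the core today about their preferred amount and buffer. Process green and ripe samples together, and remember that softer walls can release proteins more readily, so some differences will reflect extractability.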